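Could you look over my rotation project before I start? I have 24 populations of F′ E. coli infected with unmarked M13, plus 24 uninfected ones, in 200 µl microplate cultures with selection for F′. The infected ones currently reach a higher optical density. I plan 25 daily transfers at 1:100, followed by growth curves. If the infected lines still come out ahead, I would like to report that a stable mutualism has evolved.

That report could credit mutualism to populations that no longer contain phage. M13 can disappear from most lines under plain dilution, even with F′ selected, and those lines may still grow well. The likely reason is that long-infected cells hold fewer phage genomes and produce some uninfected daughters.

Give the phage new hosts daily. Start an overnight culture of uninfected ancestor from the freezer for each transfer and dilute it 1:100. Put 2 µl of that and 2 µl of yesterday's culture into 196 µl of medium, for all 48 populations. Ancestral cells should make up about 1% of all cells added, so adjust the dilution if densities differ. Nobody has established that 1% is best, and your own assays will show whether it suffices.

At every fifth transfer, including the last, filter a sample from each population and spot 2 µl on 0.7% agar seeded with ancestor. Check negatives by PCR for phage genes. Before claiming mutualism, also test evolved phage on the ancestor, which it may harm, and report that your design includes horizontal transmission.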